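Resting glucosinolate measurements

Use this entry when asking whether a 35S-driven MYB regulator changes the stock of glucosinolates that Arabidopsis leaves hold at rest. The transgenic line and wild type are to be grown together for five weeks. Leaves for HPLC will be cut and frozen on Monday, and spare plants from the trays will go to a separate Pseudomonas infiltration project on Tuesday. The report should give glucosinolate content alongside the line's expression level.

1. Measure expression in Monday's uninfected leaves, because those are the leaves whose chemistry is being reported. Grind each frozen sample and divide it between RNA extraction and HPLC.

2. Record the harvest time, which shows that no infected controls are needed. They become necessary when a trait is measured after Pseudomonas infiltration, since 35S output can then dip, remain level or rise within a day or so, and experience differs among labs. Such work calls for checking the line against infected wild type, early and at the trait measurement. Tuesday's treatment cannot affect tissue already in the freezer.

3. Use leaves of matching age from three or more plants per genotype, cut at the same hour. Glucosinolate content varies with leaf age and time of day.

4. Keep the powder frozen until extraction, because thawing lets myrosinase break down glucosinolates.

5. Quantify total MYB transcript by RT-qPCR with the usual validated references. If the line is clearly above untreated wild type, report it as an overexpressor at rest and give that value beside the HPLC results.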